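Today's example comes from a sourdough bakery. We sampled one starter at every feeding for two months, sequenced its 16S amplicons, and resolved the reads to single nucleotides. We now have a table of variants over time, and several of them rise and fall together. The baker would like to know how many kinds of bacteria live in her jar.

Those matching curves only tell you which pairs to investigate. Two species feeding each other can hold a ratio steady to within counting noise, while gene copies can drift if strains carry them in different proportions. So classify both sequences, then BLAST them against whole genomes of both taxa and their relatives. Merge a tightly covarying pair when both match exactly at separate loci in one genome. When each matches its own taxon closely and the other poorly, count two, however flat the ratio. For close variants never found together, report both counts.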